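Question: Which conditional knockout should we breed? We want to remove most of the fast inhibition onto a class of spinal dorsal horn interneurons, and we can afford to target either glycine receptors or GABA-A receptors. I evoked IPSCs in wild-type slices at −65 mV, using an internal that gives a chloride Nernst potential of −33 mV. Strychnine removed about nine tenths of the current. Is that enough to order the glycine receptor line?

Best answer: Hold the order until you have compared slope conductances. Your result shows which receptor carries more current at −65 mV, and current equals g × (V − E).

The Nernst calculation does not guarantee E. Synaptic reversals can fall up to roughly 30 mV below it, with GABA-A and glycine differing by 10–15 mV within one neuron. Suppose yours were −63 mV for GABA and −48 mV for glycine. The driving forces would be 2 and 17 mV in size, so equal conductances would produce just what you saw. You could breed a mouse that targets only half the inhibitory conductance.

Get a full curve for each receptor in every neuron. With a caesium/QX-314 internal, deliver 800 ms steps between −105 and +15 mV, spaced by 10 mV and shuffled. Stimulate 600 ms into each, wait 10 seconds between trials, and run the set four times. Do it again in strychnine, then with gabazine added to verify full block.

For each sweep, mask about 100 ms containing the IPSC, fit a cubic polynomial to the baseline around it, and subtract the fit. Take the mean current 4–20 ms after stimulus onset. Plot it against the command voltage minus the junction potential minus the product of total current and uncompensated series resistance.

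Fit splines to those points. The strychnine curve is GABA, and control minus strychnine at equal corrected voltages is glycine. Note where each crosses zero, take both slopes at −60 mV, and compute g_GABA/(g_GABA + g_gly) cell by cell. If that fraction is consistently small, the glycine line is a sensible choice.

Keep the stimulus and window fixed and state them, since prolonged stimulation can favour GABA. Remote synapses may still be underrepresented. The reversal gap has an unsettled cause and is not seen by everyone, so let your zero crossings show whether your interneurons have it.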